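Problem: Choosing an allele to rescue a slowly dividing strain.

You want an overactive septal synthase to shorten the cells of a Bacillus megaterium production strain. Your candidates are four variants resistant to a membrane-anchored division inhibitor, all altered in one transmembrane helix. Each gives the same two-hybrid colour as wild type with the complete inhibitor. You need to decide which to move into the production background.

Likely difficulty: None has yet been shown to be overactive. A variant can escape by failing to recruit the inhibitor while its full-length two-hybrid colour stays normal. Such a variant gives you no reason to expect rescue.

What to do: Before transferring anything, make each variant the only copy, at the native locus, in your test strain. Image fluorescent inhibitor with an independent division marker and compare the proportion of occupied rings with wild type. Verify that the fusion is intact and comparably abundant.

Then trim the inhibitor to a stable segment that still finds the septum, whether or not it inhibits. If such a segment exists, test it by two-hybrid against wild type and each variant, beside the complete inhibitor. Confirm differences by co-immunoprecipitation in the native host. Also measure cell length without inhibitor.

Decision: Set aside variants with empty rings, reduced segment binding and normal length. Take those with short cells or persistent recruitment forward to activation tests, remembering that persistent recruitment could also mean tolerance. You may need new candidates.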